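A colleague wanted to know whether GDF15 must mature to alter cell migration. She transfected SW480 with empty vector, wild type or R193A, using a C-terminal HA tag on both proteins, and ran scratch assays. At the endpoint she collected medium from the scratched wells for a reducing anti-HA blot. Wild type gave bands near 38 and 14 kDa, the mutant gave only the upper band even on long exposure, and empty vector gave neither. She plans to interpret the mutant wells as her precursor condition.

Her interpretation is sound. A cleavage-site mutant misleads when the host's proteases process it anyway, as happens with R193A in Caco-2. That risk matters when resistance is assumed from another line or judged from lysate. Here the blot comes from the medium of the very wells she assayed, and the mutant has produced no detectable mature protein. SW480 is also a line in which this mutation is expected to work.

The controls make the missing band meaningful. The wild-type lane shows that a small product stays on the membrane and can be detected. The C-terminal tag would remain on a mature-sized fragment even if the cut fell slightly downstream of the usual site, and the blank vector lane shows that the signals come from her constructs.

She can finish the analysis in the ordinary way.

1. Quantify both band positions on an unsaturated exposure and subtract background. Record mature signal divided by the sum of mature and precursor signals for each construct.

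2. Calculate closure for every well as the starting gap area minus the final gap area, divided by the starting area. Use the same interval throughout.

3. Compare mutant with empty vector to estimate the effect of expressing the precursor. Any endogenous GDF15 belongs to the background of both conditions.

4. Compare mutant with wild type to ask whether maturation changes that effect, taking account of how much protein each construct secretes.

5. Estimate uncertainty across independent transfections, and check cell numbers, since proliferation also closes a scratch.

6. Present the medium blot beside the migration data, and state the conclusion for SW480 under these culture conditions.

There is no residual product to explain, so she has no need for protease inhibitors, a second mutation or a different host. The mutant wells can stand as her precursor condition.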